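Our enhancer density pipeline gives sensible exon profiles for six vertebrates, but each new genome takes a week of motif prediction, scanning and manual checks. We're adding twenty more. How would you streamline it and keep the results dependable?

I'd wrap the existing scripts in Snakemake or Nextflow, with a container, pinned annotation releases and one sample sheet row per genome. Use your six finished species as regression tests before running the rest in parallel.

Scan everything with one fixed hexamer set, such as human RESCUE-ESE or INT3, which removes the prediction step and makes curves comparable. Keep species-specific prediction as an optional branch for distant lineages or questions about motif turnover. Check that any list is A-rich, like many verified enhancers, and favours the amino acids enriched near that genome's exon boundaries, since prediction artefacts can mimic species differences.

Turn the manual checks into a report covering BUSCO completeness, exon counts, canonical splice sites (expect about 98% or more), internal stops, agreement between strands and enrichment over shuffled motifs. Set tolerances from the original six, then inspect only flagged genomes and a couple of passes. Pilot your worst assembly first, since it will expose most failures.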